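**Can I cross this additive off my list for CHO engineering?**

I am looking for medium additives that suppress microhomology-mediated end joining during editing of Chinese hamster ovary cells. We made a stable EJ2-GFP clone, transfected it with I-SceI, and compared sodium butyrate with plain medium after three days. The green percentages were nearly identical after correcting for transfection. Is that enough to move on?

**Best answer**

Before dropping it, find out what butyrate does to your clone without I-SceI. An additive that generates green cells by itself can fill the gap left by inhibited repair, and your transfection correction will not remove them. I don't know that butyrate does this, and the evidence for such effects is slim, but checking takes only four conditions: additive and plain medium, each with and without nuclease, at your original concentration and timing.

If the nuclease-free pair agree, your reading is fair. If the additive contributes much fluorescence compared with what I-SceI induces, the assay is confounded. Don't rely on subtraction, because the two sources may not simply sum.

In that case, switch to a non-replicating reporter plasmid digested in the tube. Give parental cells two hours of pretreatment, cotransfect a marker of another color, and run flow at 24 hours, checking for cell cycle changes. Include undigested reporter in each medium, especially as butyrate can alter transgene expression.

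For each sample, F is positive cells times mean brightness for the reporter, over that product for the marker. Compare 100 × F(cut)/F(intact) across media. Plasmids don't reproduce native chromatin, so confirm any benefit at your editing target.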